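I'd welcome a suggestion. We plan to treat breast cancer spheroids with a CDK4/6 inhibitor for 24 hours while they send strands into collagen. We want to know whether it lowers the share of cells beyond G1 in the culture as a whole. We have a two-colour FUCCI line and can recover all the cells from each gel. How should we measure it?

FUCCI would combine phases, and combining can bury a difference, as averaging touch and ownership ratings does in the rubber hand illusion. In strands, cells can replicate rearward and advance in G2, so leaders may divide most despite low EdU, unnoticed in the green signal. The evidence is mixed, and anyone mapping divisions should check G2/S by rank.

But you want a whole-culture share. A cell that moves forward is still counted once, and S, G2 and M all belong in your answer. Use FUCCI: dissociate each gel, run flow cytometry, and compare green fractions between inhibitor and vehicle across independent cultures.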